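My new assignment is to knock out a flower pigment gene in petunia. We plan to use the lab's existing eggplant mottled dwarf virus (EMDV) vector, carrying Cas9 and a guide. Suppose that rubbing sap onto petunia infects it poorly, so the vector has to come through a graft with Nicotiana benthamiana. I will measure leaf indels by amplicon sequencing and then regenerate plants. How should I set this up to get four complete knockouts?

My instinct is to put petunia on top so that its growing shoot draws in virus. In tobacco, though, that is the weaker arrangement. With a phytoene desaturase guide delivered after healing, tobacco leaves get about three times more editing as rootstock than as scion, possibly because rootstocks become more thoroughly infected. That gain is unproven in petunia, so I'll start from the tobacco procedure and check it as I go, all in insect-proof containment.

1. I'll wedge-graft N. benthamiana scions onto petunia rootstocks, with both six to eight weeks old. A few reversed grafts will serve as my check.
2. They'll heal for seven days at 27°C and 80% humidity in continuous light, then move to 25°C and 16-hour days.
3. Only then will I rub vector-infected N. benthamiana sap onto two scion leaves, or two donor leaves in the reversed grafts. On tobacco's schedule, the scion shows symptoms in two weeks and the rootstock two weeks later.
4. I'll sequence amplicons from young, symptomatic petunia leaves.
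5. I'll culture discs without selection for four to six weeks on Murashige and Skoog medium with 1 mg/L benzylaminopurine, confirming that petunia responds, and root the shoots without hormone.
6. I'll genotype every target copy and test for virus by RT-PCR.
7. I'll self edited plants and repeat both tests on the seedlings, since chimeric edits can be lost.

The other thing to get right is the shoot count. In tobacco and N. benthamiana, the edited share of regenerants is only about half the leaf figure. I need at least double the obvious number, and triple for complete knockouts. If leaves read 20%, that means 3 × 4 ÷ 0.20 = 60 shoots.

I'll put petunia underneath, budget for 60 shoots at that reading, and reset the total after genotyping the first 25.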